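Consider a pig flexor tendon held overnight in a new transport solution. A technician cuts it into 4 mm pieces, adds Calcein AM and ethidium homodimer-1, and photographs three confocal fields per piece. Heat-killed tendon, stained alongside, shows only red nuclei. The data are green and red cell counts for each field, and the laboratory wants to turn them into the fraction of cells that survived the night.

Let L cells be alive and D dead. Ethidium labels the dead, but in dense matrix calcein may label only a fraction p of the living. Therefore:

Apparent viability = pL/(pL + D).

As p approaches zero, healthy tissue appears dead. Killed tissue has L = 0, so it reveals nothing about p. Only fresh tissue tests p, and each region should exceed roughly 85%.

If it falls short, improve access with 1 mg/mL Collagenase P for 1 hour at 37°C before staining. This recipe comes from bovine discs, so recheck both controls in tendon.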